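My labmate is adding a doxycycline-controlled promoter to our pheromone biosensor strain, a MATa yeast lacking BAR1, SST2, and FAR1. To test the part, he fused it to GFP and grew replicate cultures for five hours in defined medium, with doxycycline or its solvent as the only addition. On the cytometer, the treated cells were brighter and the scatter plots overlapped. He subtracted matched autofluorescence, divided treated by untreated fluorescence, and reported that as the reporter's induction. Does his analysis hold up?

Yes, it does. Raw ratios become misleading in this kind of strain when the mating pathway is activated, because the cells shmoo and can gain severalfold more reporter from any promoter. Here the only stimulus was doxycycline, which does not activate that pathway, and the overlapping scatter is consistent with unchanged morphology. There is no pheromone-driven increase to correct for.

He should keep his calculation, F(doxycycline)/F(solvent), where F is background-subtracted fluorescence. He can compute it for each biological replicate and report the average and its uncertainty as the fold induction.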